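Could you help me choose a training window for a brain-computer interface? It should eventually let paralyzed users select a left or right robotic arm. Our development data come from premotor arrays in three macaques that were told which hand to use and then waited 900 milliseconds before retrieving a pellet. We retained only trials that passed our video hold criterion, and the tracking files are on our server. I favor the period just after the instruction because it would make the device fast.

Choosing the earliest accurate window could give you a decoder that depends on small hand movements your users cannot make. Your hold criterion admits anything below threshold, including instruction-specific twitches whose sensory feedback can reach premotor cortex. I would proceed in this order.

1. Express both hands' tracking relative to a baseline taken before the instruction, so early twitches stay visible.
2. Leave the spikes aside and predict the instructed hand from tracking alone. Use retained trials, one macaque at a time, with cross-validated linear discriminant analysis in windows covering the instruction and wait. Compare each score with shuffled-label scores.
3. Overlay each hand's motion on the time course of neural decoding.
4. Choose your window using animals whose tracking is uninformative. If early neural accuracy appears only in animals with predictive motion, treat it as possibly movement-related and evaluate sustained delay activity instead.

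If tracking is predictive in all three, these data cannot establish performance without movement. The comparison is correlational, and video misses isometric effort, so add electromyography to your next sessions.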